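Selecting time points is meant to make a huge neural dataset manageable, so that we can compare the shape of activity in real and simulated grid cells. But keep the most active moments and the recordings win. Pick at random and simulations without oscillations win, probably because their bursts are mere noise.

Now take APE1, an enzyme that cuts damaged DNA. Attach a peptide to the damage and cutting nearly stops in the usual buffer, even with excess enzyme. Low magnesium and mild acidity allow slow cutting, for reasons still unknown. In both examples, a seemingly neutral setting has taken sides.

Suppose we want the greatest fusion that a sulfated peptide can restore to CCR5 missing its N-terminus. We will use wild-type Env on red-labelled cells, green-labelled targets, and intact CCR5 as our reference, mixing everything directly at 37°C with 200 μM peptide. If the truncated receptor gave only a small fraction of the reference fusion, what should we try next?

You may want more peptide, but look first at the incubation. Our two receptors, like the two datasets, face one condition that needn't suit both. At 37°C, Env probably inactivates before it finishes assembling with the truncated receptor. We would then be calling a slow partner an incapable one.

So we give it time, by holding the cells too cool to fuse. How to do that is something you must know about this system. Don't borrow the intact receptor's 18°C, where the truncated one engages poorly. And don't save the peptide for the end, because the slow engagement appears to depend on it. Put in the 200 μM as the cells meet, and hold for two hours at the warmest temperature that still blocks fusion, about 27°C. Only the reference goes to 18°C. Then give both two hours at 37°C, keeping the peptide there throughout.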